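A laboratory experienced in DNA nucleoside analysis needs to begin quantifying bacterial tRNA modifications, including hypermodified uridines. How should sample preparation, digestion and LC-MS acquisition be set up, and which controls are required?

I would digest purified tRNA to nucleosides and use reversed-phase LC with positive-ion MRM. Your DNA workflow mostly transfers, but RNA purity and labile modifications need more care.

- Extract with acid phenol, isolate tRNA by size exclusion or gel, and check for rRNA fragments, which distort ratios.
- Digest 2 µg with 10 U benzonase, 0.1 U phosphodiesterase I and 10 U alkaline phosphatase in Tris, pH 8, with 1 mM MgCl2 for 2 hours at 37 °C. Include pentostatin, tetrahydrouridine, deferoxamine and BHT against deamination and oxidation. For alkali-sensitive ct6A, use nuclease P1 and phosphatase under mildly acidic, Tris-free conditions.
- Inject 100 to 500 ng onto aqueous-compatible C18, running 5 mM ammonium acetate, pH 5.3, with 0 to 40% acetonitrile over 20 minutes at 0.3 mL/min.
- Monitor ribose loss (132 Da), such as m/z 304 to 172 for mnm5s2U, plus a qualifier. Pseudouridine needs 245 to 209.
- The benzonase mix can leave mnm5s2U and its seleno and geranyl relatives as dinucleotides with uridine (+306 Da), and harder digestion may convert these partly to unidentified +154 Da products. Scan for both (m/z 610.1 and about 458.1 for mnm5s2U), since nucleoside spikes miss this loss. If substantial, calibrate and sum all three forms, validate another digestion, or report the free nucleoside as a lower bound.

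Calibrate with authentic standards, add isotope-labelled internal standards, and normalise to canonical nucleosides measured by UV or in a diluted injection. Run three biological replicates, an enzyme-only blank, a pooled QC, a digestion time course and a knockout such as mnmE. Without standards, report relative changes only.

Test spike recovery before adopting enzyme-removal filters, since some retain hydrophobic nucleosides, and analyse promptly because thiouridines degrade.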